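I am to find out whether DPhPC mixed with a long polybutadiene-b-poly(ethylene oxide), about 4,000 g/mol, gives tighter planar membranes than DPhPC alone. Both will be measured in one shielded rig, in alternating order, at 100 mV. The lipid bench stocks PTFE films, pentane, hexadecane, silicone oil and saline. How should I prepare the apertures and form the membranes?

Amplifier drift is the obvious worry, but alternating the order spreads it over both groups.

What remains is choosing one preparation for unlike materials, which can hide the merits of whichever it suits less. Cool-adapted fat cells have a higher maximal respiration than controls at 31°C, yet that advantage can vanish, for unknown reasons, at the customary 37°C. My customary setting would be the aperture oil, and I might mistake its leak for the polymer's.

Hybrids with a much shorter version of this polymer reportedly leak with hexadecane/silicone oil and seal with hexadecane alone, whereas DPhPC takes either. I can only suspect that of longer chains. I'll start with silicone-free equipment and 4% hexadecane in pentane, then try the mixture in separate chambers, making several membranes of each composition with each oil. If only the hybrid with silicone leaks, both groups get hexadecane alone.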